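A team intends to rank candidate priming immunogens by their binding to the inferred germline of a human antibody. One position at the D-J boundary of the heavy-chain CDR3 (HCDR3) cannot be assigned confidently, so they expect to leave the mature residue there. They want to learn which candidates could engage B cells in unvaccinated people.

**1. Would the D-encoded residue be a safer choice?**

Not necessarily. Everyone generates their own junctions, and a third residue can outnumber both. This is established at one position in PG9-like, 30-residue HCDR3s and warrants checking in other antibodies.

**2. How should the team choose?**

They should revert clearly templated D and J residues, then search deep repertoires from several unexposed donors at the same HCDR3 length. The pattern runs from the D motif to the anchored loop end, with spacing preserved, a wildcard at the doubtful position, and germline or mature residues at mutated D positions. The V-D junction stays unconstrained. Counting each clonotype once per donor, they take the most frequent residue and confirm that it recurs across donors and survives omitting any one.

**3. What does binding to that construct establish?**

It identifies a lead. The construct is serviceable, without being shown to yield better immunogens, and natural precursors differ at many other junction positions. The team should advance a candidate only after confirming that it binds diverse natural precursors.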